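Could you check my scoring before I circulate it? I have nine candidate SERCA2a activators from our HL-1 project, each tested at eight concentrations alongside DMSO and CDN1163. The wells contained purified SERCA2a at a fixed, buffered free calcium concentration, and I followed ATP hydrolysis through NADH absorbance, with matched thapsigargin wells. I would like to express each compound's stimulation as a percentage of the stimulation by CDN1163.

Setting CDN1163 to 100% is customary, but it can mislead in caffeine assays on intact HL-1 cells, where the compound also slows cytosolic calcium clearance and may inflate the reference peak. Your wells contain purified enzyme and report ATP turnover, so there is no cellular clearance to distort the signal.

Go ahead as planned. Subtract the matched thapsigargin rate from each rate, then calculate 100 × (candidate − DMSO) / (CDN1163 − DMSO), stating the reference concentration. Plot the result against concentration, and fit an EC₅₀ wherever the curve reaches a plateau.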